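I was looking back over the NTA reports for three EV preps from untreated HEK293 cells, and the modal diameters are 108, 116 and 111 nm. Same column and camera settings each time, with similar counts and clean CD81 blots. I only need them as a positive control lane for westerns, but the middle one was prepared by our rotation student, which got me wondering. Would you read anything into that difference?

No, I wouldn't read anything into it. Your three modes sit within about 4% of their average, which is ordinary scatter for NTA. The mode is the peak of a fairly noisy histogram, and repeat measurements of a single tube can easily differ by 8 nm with small changes in focus, dilution or which particles happen to be tracked. If the reports list the individual captures, you'll probably see a similar spread within each prep.

With similar counts and clean CD81 blots, your rotation student has reproduced the prep well, and might be glad to hear it. All three are fine as positive controls, and there's no need to rerun anything.

Use whichever you like, or pool them if you want an identical control across a long series of blots. Load the amount that has already given you a clean band, and keep single-use aliquots at -80°C to avoid repeated thawing.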